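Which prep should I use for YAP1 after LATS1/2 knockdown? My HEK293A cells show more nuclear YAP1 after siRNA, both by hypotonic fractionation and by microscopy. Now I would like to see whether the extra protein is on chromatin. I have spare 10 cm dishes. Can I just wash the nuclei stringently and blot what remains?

Keep your localization result, since standard fractionation that agrees with imaging is the right tool for that. Stringent washing, though, can dislodge YAP1 that really was bound, and histone markers won't warn you. Lock it in place first with DSP, a reducible crosslinker that enters intact cells. The same remedy applies if nuclear staining ever comes with a mostly soluble band.

1. Wash off the medium. Dilute DSP from DMSO to 1 mM in 6 mL PBS and immediately put it on the cells for 30 minutes at room temperature.
2. Stop the reaction with 180 µL of 1 M Tris pH 8.0 for 15 minutes, followed by three PBS rinses.
3. Scrape into 400 µL of reductant-free buffer (50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS, 6 M guanidine hydrochloride, protease inhibitors and RNase). Most background, including actin, dissolves while linked YAP1 stays.
4. Spin at 15,000 × g for 10 minutes at 4°C. Rinse five times with 400 µL PBS, resuspend in PBS, and spin at 10,000 × g for 2 minutes.
5. Since insolubility doesn't establish binding, sonicate briefly in 100 µL of the buffer without guanidine. Digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, choosing the dose by DNA release on a gel. Spin at 20,000 × g for 30 minutes.
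6. Add LDS buffer and DTT to both fractions, sonicate briefly, and heat at 70°C for 10 minutes.

Expect about half the YAP1 to be released, with the rest unexplained. Histones remain pelleted, so load by cell equivalents and check H3 in the matching pellets.

The evidence is largely qualitative, and labs get inexplicably different amounts of washout. Test yours with a no-DSP dish, probe for actin, and see whether the trend follows your microscopy.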